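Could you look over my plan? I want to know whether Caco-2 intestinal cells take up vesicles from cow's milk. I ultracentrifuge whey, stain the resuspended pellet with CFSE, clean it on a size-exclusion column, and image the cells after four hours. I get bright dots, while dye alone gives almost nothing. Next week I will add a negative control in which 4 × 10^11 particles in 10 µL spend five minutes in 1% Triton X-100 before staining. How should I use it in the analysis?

Establish what is in that sample before you call it negative, because it may light up cells as strongly as the untreated one. CFSE stains protein amines and the column sorts by size, so surviving vesicles and casein aggregates can both get through. Your dye control tests neither.

First, estimate detergent molecules per lipid as 10^11 × microliters of 1% Triton / particle count. Yours is about 2.5, which may be marginal, so pilot larger volumes and longer incubations.

Most importantly, compare treated and untreated eluates by particle counting, fluorescence, and electron microscopy. Remaining bilayers mean incomplete lysis. Fluorescent particles without bilayers suggest aggregates and justify a density gradient.

Then dose equal eluate volumes from equal starting material, including dilutions to show that a loss would be detectable. Calculate the percentage remaining as 100 × (treated − dye-only) / (untreated − dye-only) across independent preparations.

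A low value supports a detergent-sensitive source. If it stays high, report cell-associated CFSE-labeled material, with vesicle uptake still unresolved. Evidence for this problem comes mainly from one tumor source, so these checks must establish how milk behaves.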